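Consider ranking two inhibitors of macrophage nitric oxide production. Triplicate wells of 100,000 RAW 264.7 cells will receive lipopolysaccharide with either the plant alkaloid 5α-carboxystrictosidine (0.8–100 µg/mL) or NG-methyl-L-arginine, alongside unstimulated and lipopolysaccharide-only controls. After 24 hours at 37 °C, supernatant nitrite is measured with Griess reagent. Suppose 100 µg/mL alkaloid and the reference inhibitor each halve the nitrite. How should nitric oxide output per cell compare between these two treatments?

Nitrite reports the output of the whole well, so I need to ask whether the two treatments leave similar numbers of working cells. NG-methyl-L-arginine competes with arginine at nitric oxide synthase and is well tolerated at ordinary concentrations, so I read its effect as roughly halving output per cell.

Could the alkaloid reach the same number by killing cells? To explain the whole effect, it would have to remove or disable about half the macrophages for most of the production period. The top dose is roughly 175 µM, which is high enough to make me consider it. But this molecule is a glucoside with an amino acid group, so it is very polar and largely zwitterionic in medium. I would expect it to enter cells poorly, without the membrane disruption or lysosomal accumulation typical of lipophilic amines, and its potentially reactive aldehyde is masked while the glucose remains attached. Extensive killing therefore seems unlikely, although the design doesn't measure it. Even a 10% cell loss would only move output per cell from 50% to about 56% of control.

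I also wonder whether its secondary amine could consume nitrite when the Griess reagent acidifies the sample. That chemistry exists, but sulfanilamide is normally present at tens of millimolar, a hundredfold excess or more, and reacts rapidly. The alkaloid is unlikely to divert anything approaching half the nitrite.

I therefore expect nitric oxide output per cell to be about the same under both treatments, roughly half that of the lipopolysaccharide-only control after subtracting the unstimulated background. A viability reading on the remaining cells would confirm this cheaply. Equal suppression at these doses doesn't imply equal potency or the same mechanism, so I would rank the compounds by the molar concentrations needed to halve nitrite.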